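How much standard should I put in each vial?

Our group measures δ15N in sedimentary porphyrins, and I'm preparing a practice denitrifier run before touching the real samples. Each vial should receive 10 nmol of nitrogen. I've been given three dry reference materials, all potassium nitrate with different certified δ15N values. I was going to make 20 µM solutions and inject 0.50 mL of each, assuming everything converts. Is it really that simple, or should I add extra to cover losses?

Yes, your calculation is right, and you should not add extra.

Recovery becomes an issue in porphyrin work when nitrogen bound in the pigment must first be oxidized to nitrate. Persulfate recipes with little base can do that poorly, so you would check the hydroxide concentration before trusting a quoted yield. Your references are potassium nitrate, however. They dissolve readily and are already in the form the bacteria use. There is no oxidation step, and adding a digest or UV treatment would only create opportunities for contamination.

Go ahead with the normal routine:

1. Dry and store the salts as their certificates direct. Dissolve 101.1 mg of each in nitrate-free water and make up to 100 mL for a 10 mM stock. Scale down if your supply is small.

2. Dilute 200 µL of stock to 100 mL to obtain 20 µM. Use separate clean glassware for each reference.

3. Prepare, seal, and purge the bacterial vials according to your laboratory's protocol, so that background nitrous oxide is removed.

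4. Inject the volume given by target amount divided by concentration. Here, 10 nmol divided by 20 nmol/mL is 0.50 mL. Make replicates, and rinse the syringe well between solutions.

5. Include vials containing bacteria alone and others receiving 0.50 mL of your dilution water.

6. Incubate for the usual period, stop the reaction as your protocol specifies, and measure the nitrous oxide.

7. Check the blanks and drift, calibrate with the highest and lowest references, and treat the middle one as an unknown. It should return its certified value within your normal uncertainty.

All three should give similar peak areas, since they contain equal amounts of nitrogen. If the peaks are unexpectedly small, look at the dilutions, the septa, and the health of the culture.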